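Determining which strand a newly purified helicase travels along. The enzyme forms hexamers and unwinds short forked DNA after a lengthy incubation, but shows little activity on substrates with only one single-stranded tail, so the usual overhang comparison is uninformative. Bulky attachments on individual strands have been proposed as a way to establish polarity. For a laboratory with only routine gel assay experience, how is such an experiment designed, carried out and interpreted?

Put streptavidin on one strand at a time within the duplex of a fork. A ring helicase usually threads one strand through its channel and excludes the other, so a block on the tracking strand inhibits unwinding much more strongly.

Start from the fork that already works, ideally with tails of 30 to 40 nucleotides and a duplex of 40 to 50 bp. Make three versions: no biotin, an internal biotin on the 3′-tailed strand, and one on the 5′-tailed strand. Use biotin-dT with a PEG4 spacer, or use traptavidin, since streptavidin can fall off standard biotin-dT in duplex DNA. Place the biotins about 15 bp into the duplex, use the same fluorescent label throughout, and anneal with a slight excess of unlabelled strand.

Preload the helicase on 2 to 5 nM bare fork with 0.1 mM ATPγS for 30 minutes, since loading is often the slow step and a block already on a short fork may hinder it. Add 100 nM streptavidin for 15 minutes and confirm a nearly complete gel shift, with no unwinding yet. Start with excess ATP under your usual conditions, adding 10 µM free biotin so that displaced streptavidin cannot rebind. Sample at about 5, 15, 30 and 60 minutes, because a late endpoint can hide a delay. Stop with EDTA and 0.2% SDS, and run unheated on 8% native polyacrylamide.

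Test every fork with and without streptavidin, and include no-enzyme and no-ATP controls. The no-enzyme fork should stay shifted throughout with free biotin present. Streptavidin shifts both substrate and product, so run each labelled single strand, with and without it, as markers. Compare early unwinding rates with the same fork lacking streptavidin, over three repeats.

Inhibition only by the block on the 3′-tailed strand means 3′ to 5′ travel, while inhibition only on the 5′-tailed strand means 5′ to 3′. Order of addition may not matter for your enzyme, so try both: inhibition only when streptavidin goes first points to a loading defect. If both blocks inhibit, the ring may contact the excluded strand, or loading may still be hindered, so move the blocks further in. If neither does, check whether streptavidin is being removed, and try two adjacent biotins or a covalent protein adduct.

Should unwinding be too weak to quantify, extend the preload to one or two hours.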